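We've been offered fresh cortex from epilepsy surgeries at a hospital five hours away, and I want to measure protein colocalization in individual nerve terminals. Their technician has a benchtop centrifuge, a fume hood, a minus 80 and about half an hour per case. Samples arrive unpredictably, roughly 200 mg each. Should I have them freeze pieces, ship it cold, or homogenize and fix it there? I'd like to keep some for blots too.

I'd have them mince the tissue and freeze it slowly in isotonic sucrose, then make the synaptosomes yourself. This is well established for human cortex, fits their half hour, and lets you process cases together. Fixing there would compromise your blots, risk clumping, and put the most variable steps out of your hands.

Send tubes containing 1 mL of 0.32 M sucrose with 10 mM HEPES, pH 7.4, and 1 mM EDTA, plus protease and phosphatase inhibitors to add on the day. Working on ice, the technician should trim away cauterized tissue and white matter, snap freeze 20 to 30 mg for total protein blots, and mince the rest into 1 to 2 mm pieces across two tubes. These go into the minus 80 in a cell freezing container and later ship on dry ice. Have them record time from resection to freezing, and clear the handling with their biosafety officer, since a fume hood isn't a biosafety cabinet.

At your end, thaw quickly at 37 °C, moving to ice as the last crystals melt. Homogenize in ten volumes of sucrose buffer with a glass and Teflon homogenizer, spin at 1,000 g for 10 minutes, then spin the supernatant at 12,000 g for 20 minutes. Skip the gradient, which costs too much material. Save part of the pellet unfixed for blots. Formaldehyde clumps suspended synaptosomes, so fix the rest in PBS with 2 to 2.5 mM EGS, a quenchable amine crosslinker, for 10 minutes. Quench with 50 mM glycine for 30 minutes cold, and let them attach sparsely to polylysine coverslips for an hour before staining. Imaging lets you reject visibly touching terminals, which can masquerade as colocalization in flow cytometry. Even unfixed terminals aggregate, so minimize pelleting and delays, and check for hidden aggregates with the largely exclusive markers VGLUT1 and VGAT.

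Shipping cold is better if you need functional assays or the best ultrastructure, provided a courier and someone in your lab are available that day. Use ice cold Hibernate A or oxygenated artificial CSF. Snap frozen pieces suit blots but yield fewer intact terminals.

Before the first patient, have the technician rehearse with rodent cortex, and compare frozen against fresh for single particle yield and staining with your antibodies after EGS.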